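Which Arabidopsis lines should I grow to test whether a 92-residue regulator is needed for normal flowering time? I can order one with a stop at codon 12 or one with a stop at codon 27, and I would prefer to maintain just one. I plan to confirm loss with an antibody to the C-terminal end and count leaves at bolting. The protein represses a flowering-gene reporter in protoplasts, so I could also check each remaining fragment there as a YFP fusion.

Order both, and choose after testing what each allele can do. Your antibody would give a blank lane for either line whether or not it retained activity, and a negative YFP fusion would not settle the matter.

For Puumala virus NSs expressed from a plasmid, a stop at codon 21 leaves reporter inhibition undiminished even though the tagged protein is gone from the blot and the tagged 20-residue fragment is inactive. Moving the stop to codon 14 loses the inhibition. That is a viral protein in human cells, so it gives a reason to check your lines without predicting which, if either, will be active.

1. Clone each mutant coding sequence in full, including everything after its stop. Leave both peptides free of tags.

2. Make a reference allele that differs as little as possible but produces nothing. A stop at codon 2 will serve, or you can remove the first ATG along with nearby in-frame ATGs. Use your antibody to look for shorter proteins from downstream starts, which can persist if only the first ATG goes.

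3. Transfect one batch of protoplasts with the two stop alleles, the reference, wild type and empty vector in parallel. Measure the reporter, then repeat with independent preparations. Give this result the most weight: any allele that represses more than the reference is not null.

4. If you still want the YFP fusions, add the same fragments without YFP. Believe an active stop allele over an inactive fusion.

5. For any allele that stays active, do not take normal flowering as evidence that the regulator is dispensable. Edit the no-product change into plants and count their leaves at bolting. This line also lets you check an apparent null at native expression, where it could behave differently.

Record both stocks as truncations for now. Maintain whichever matches the no-product allele in protoplasts and plants, and if neither does, base the flowering study on the no-product line.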